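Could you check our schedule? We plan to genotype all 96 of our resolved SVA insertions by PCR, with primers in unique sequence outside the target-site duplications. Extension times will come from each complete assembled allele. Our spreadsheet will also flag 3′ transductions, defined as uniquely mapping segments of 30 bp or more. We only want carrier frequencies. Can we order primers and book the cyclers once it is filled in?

Your definition made me pause, because a rigid cutoff removes real cases at the small or unusual end, and anything selected through it inherits that bias. Here it may well mislabel some insertions. SVA transductions can be only about 9 bp, often the source's own target-site duplication, and longer ones can fail uniqueness because sibling insertions carry the same segment.

To affect carrier frequencies, though, the flag would have to decide which loci you test or how you test them. You are testing all 96, your primers lie outside the insertions, and your allele lengths include every transduced base, recognised or not. Correcting a flag would change no reaction or genotype. Order the primers, group the reactions by product length, and book the cyclers.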